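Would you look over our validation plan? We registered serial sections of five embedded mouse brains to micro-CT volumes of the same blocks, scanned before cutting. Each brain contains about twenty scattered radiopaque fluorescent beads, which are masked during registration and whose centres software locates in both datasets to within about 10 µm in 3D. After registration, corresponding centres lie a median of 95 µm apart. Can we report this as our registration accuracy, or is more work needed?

Go ahead and report the bead distances as your target registration error. For each bead, map its section centre p through the estimated registration T and calculate |T(p) − q| in 3D, where q is its micro-CT centre. Convert to micrometres, and give the median, spread and maximum for each brain.

Such distances can mislead when an expert identifies anatomical landmarks by eye. She may consistently choose the wrong spot or section, so the score can mostly reflect her error. It is then worth testing both her and the algorithm on a simulated stack with known transforms.

Your targets, however, are physical beads located automatically to about 10 µm, which is small beside 95 µm. They were also masked, so they could not steer the fit. They are independent fiducials, and you have no annotator error to calibrate.

State how the centres were found, their localisation accuracy, and that they were excluded from registration. Show where the beads lie, since the figure applies to the regions they cover, and look at overlays around any outliers.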